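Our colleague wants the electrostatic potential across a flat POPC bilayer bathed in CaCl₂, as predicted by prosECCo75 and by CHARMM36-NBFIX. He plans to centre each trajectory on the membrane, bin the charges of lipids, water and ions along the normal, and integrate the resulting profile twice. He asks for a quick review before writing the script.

Calcium, POPC and this pair of models call to mind a real difficulty: their Ca²⁺ density profiles look alike even though NBFIX binds far fewer ions. Anyone ranking them by binding needs to count contacts with lipid oxygens.

His target, however, is the potential. Poisson's equation requires only the distribution of charge, and an ion at a given height contributes the same charge whether or not we call it bound. For a flat bilayer,

d²ψ/dz² = −ρ_q(z)/ε₀,

where ρ_q is the total charge density averaged over the membrane plane and over time. His profile supplies exactly this input, with the water and lipid contributions already included. No contact cutoff enters the calculation, so counting bound ions would not alter the answer.

The plan is sound. He should use each model's own charges, set the field and the reference potential to zero in bulk water, and carry out the double integration.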